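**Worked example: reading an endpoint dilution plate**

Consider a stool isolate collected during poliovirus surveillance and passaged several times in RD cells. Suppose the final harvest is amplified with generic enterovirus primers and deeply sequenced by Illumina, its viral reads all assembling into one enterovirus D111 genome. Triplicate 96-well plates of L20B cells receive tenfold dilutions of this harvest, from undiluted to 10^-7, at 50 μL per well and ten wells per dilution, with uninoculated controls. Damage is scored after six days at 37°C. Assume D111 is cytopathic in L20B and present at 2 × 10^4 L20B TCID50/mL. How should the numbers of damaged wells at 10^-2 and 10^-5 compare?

Let's follow the virus into a well. Undiluted, 50 μL carries 1,000 TCID50, so we deliver 10 TCID50 at 10^-2 and 0.01 at 10^-5. One TCID50 corresponds to about 0.69 infectious units, giving us roughly seven successful founders per well in the first case and one per 140 wells in the second.

Our virion first waits in a dilution tube, which a nonenveloped enterovirus tolerates well during ordinary handling. It then meets a mouse cell, attaches, uncoats and produces progeny over the following hours. Could its history in RD cells leave it too inefficient in L20B to show damage? Our titre is already in L20B units, so that inefficiency is counted, and six days allows many rounds of spread. In a well with no founder, the cells simply crowd and age as the uninoculated controls do.

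We should also ask whether the cells meet a second virus. L20B cells display the human poliovirus receptor, and poliovirus carried over from stool would destroy them. But poliovirus grows vigorously in RD cells, so after several passages it should be readily visible with generic enterovirus amplification and deep sequencing. We sequenced this very harvest and found only D111. To damage many wells at 10^-5, a contaminant would need around 10^6 TCID50/mL while leaving no reads, which is implausible.

So we expect essentially every well to be damaged at 10^-2, where the probability is about 99.9%, and almost none at 10^-5, where it is about 0.7%. That means ten of ten versus zero of ten on a typical plate, or most likely 30 versus zero overall. A stray positive at 10^-5 would appear in roughly one experiment in five, and the 50% endpoint should fall near 10^-3.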